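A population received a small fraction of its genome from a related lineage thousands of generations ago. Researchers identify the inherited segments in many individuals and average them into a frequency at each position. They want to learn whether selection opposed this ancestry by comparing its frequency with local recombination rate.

Ignoring false positives, measured frequency is fd, where f is true frequency and d is detection probability. For recombination rate r,

Cov(fd, r) ≈ mean(d)Cov(f, r) + mean(f)Cov(d, r).

Recombination shortens tracts and hides them, so the last term should be negative and can dominate, regardless of sample size. Since d depends on caller and threshold, vary both. Correlate the resulting maps' Haar wavelet coefficients at each scale, and interpret correlations with r only where maps and signs agree. Expect poor agreement at tens to hundreds of kilobases and good agreement above several megabases, but locate that boundary yourself.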